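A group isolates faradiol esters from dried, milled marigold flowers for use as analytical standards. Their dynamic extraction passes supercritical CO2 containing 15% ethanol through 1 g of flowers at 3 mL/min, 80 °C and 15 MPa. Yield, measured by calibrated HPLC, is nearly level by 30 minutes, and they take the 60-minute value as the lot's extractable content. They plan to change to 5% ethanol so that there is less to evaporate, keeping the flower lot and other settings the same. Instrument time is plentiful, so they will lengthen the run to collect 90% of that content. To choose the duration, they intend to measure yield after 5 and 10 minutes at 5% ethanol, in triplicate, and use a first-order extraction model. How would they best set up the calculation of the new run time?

The first-order calculation is short. With the existing 60-minute yield as the content C, a plot of −ln(1 − Y/C) against time has slope k, and 90% recovery takes 2.30/k. The lot is unchanged and the original curve had levelled off, so C is a reasonable target. Longer heating is a modest concern, since there is little oxygen in the vessel and uncatalysed reaction with ethanol should be slow.

The calculation does assume that one rate governs all of that content. At 80 °C and 15 MPa, carbon dioxide has a fairly low density and is a weak solvent for these large esters. With less ethanol, readily accessible material may emerge early while the remainder stays adsorbed on the flowers, although laboratories have found this with weaker solvents in some cases and not in others. Yields at 5 and 10 minutes would then predict too short a run. Letting the plateau float would not help, because two parameters fitted to two times leave nothing to test the model, even in triplicate.

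Does everything that leaves the flowers reach the vial? Once the pressure drops, carbon dioxide loses its solvent power, and only liquid ethanol carries the waxy esters through the outlet. That flow will fall from about 0.45 to 0.15 mL/min, with some evaporating into the gas. The first sample therefore depends on at most 0.75 mL to wet and flush the line. Esters deposited there would make extraction appear slow, and could wash into a later replicate. The fitted constant would partly describe the tubing, and extra time might never deliver the expected yield. Neither effect is certain, but the two early measurements cannot exclude them.

Since instrument time is plentiful, the group should use 2.30/k only to plan the sampling, and continue the triplicate runs well beyond it, collecting timed fractions. After each run, the outlet should be rinsed with ethanol and the rinse assayed separately. A substantial deposit would call for repeating with a small rinse included in every fraction. The run time should then be read where measured cumulative recovery reaches 0.9C.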